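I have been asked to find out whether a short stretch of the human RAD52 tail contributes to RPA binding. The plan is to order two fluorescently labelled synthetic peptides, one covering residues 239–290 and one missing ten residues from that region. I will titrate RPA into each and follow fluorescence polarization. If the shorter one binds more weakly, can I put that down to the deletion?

With recombinant RAD52, I would worry that a tail deletion had increased the share of closed rings, which in one lab's preparations bind DNA more weakly than open ones. Results differ between labs, so I would check such proteins by cation exchange and electron microscopy, then compare matching forms.

But these are synthetic tail peptides. They lack the N-terminal domain that builds the ring, so ring proportions cannot explain any difference. I will run both titrations in the same buffer, fit the dissociation constants and read weaker binding as an effect of the deletion.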